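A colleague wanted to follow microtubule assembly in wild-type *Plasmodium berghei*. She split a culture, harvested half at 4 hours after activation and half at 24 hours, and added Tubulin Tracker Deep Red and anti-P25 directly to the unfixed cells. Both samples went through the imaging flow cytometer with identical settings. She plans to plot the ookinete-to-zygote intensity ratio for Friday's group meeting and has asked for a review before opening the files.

Repeat the 24-hour sample, giving it 2 minutes in 250 µg/mL L-α-lysophosphatidylcholine and a wash before staining. The dye labels intact 4-hour zygotes, but mature ookinetes appear to keep it out. Despite having about 60 subpellicular microtubules, hers will probably be nearly dark, so the plot would suggest disassembly just when the array has been built.

The repeat should run as follows.

1. Make enriched PBS by adding 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA to PBS.
2. Break up harvested ookinete clumps through a 26-gauge needle, and set aside a portion to stain untreated.
3. Give the remainder the lysophosphatidylcholine treatment, using enriched PBS for both exposure and washing. The 4-hour cells can skip this.
4. Stain all tubes in enriched PBS with 1:2000 Tubulin Tracker and Cy3-conjugated anti-P25 for 45 minutes at room temperature.
5. Resuspend in Dulbecco's PBS without calcium or magnesium, pass through 40 µm mesh and acquire.
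6. Gate on P25, followed by circularity and aspect ratio, leaving tubulin out of the gating. Round positive cells at 24 hours may be unfertilized females or arrested zygotes.

The evidence for this treatment is limited and labs report mixed results, so she should check that it reveals peripheral staining absent from her untreated portion. Only some ookinetes will label, and she should report that fraction. If very few do, she can vary concentration and time, keeping the mildest condition that gives signal and preserves shape. Any apparent defect needs fixed-cell immunofluorescence or electron microscopy, and she should not assume treated cells remain alive or motile.

She should also drop the intensity ratio, because brightness depends on dye access as well as polymer content. Friday's slide should compare patterns, such as the zygote's focus and the ookinete's peripheral array.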